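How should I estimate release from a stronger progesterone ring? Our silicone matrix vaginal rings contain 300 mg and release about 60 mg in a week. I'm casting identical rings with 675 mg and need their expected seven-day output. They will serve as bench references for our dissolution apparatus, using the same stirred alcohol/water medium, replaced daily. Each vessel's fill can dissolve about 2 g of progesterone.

Use the square root of the loading ratio: 60 × √(675/300) gives about 90 mg. That calculation can overpredict delivery during wear, where a poorly soluble steroid may saturate the tiny amount of vaginal fluid and release levels off. Your rings, however, will sit in fresh medium that could dissolve their whole weekly output about twenty times over. The matrix controls release, and neither ring nears depletion, so no slowing correction is needed. Take 90 mg as your expectation and assign the reference value from your measured runs.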